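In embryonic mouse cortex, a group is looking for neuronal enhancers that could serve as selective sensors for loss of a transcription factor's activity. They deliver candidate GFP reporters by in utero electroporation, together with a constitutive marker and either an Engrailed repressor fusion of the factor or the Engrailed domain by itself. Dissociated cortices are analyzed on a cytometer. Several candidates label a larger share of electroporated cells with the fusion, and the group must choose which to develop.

Choose only candidates whose fold increase clearly beats that of an enhancer from an unrelated cortical cell type, measured alongside them with each effector.

**Question 1: What could go wrong with choosing every significant increase?**

Some sensors might be reporting a general effect of the fusion. Even irrelevant enhancers can gain around two- to fourfold over the repressor-only condition, and a minimal promoter alone may show nothing. That range comes from limited work in chick retina, so the group must establish the size in cortex.

**Question 2: What makes a suitable comparison enhancer?**

It shares the candidates' backbone and labels enough electroporated cells to count at harvest. Neither it nor its cell type is specifically controlled by the factor. Using several is safer than using one.

**Question 3: What calculation settles the choice?**

Divide each reporter's mean percent positive with the fusion by its mean with Engrailed alone. Divide the candidate's ratio by the comparison enhancer's ratio. Keep significantly increased candidates whose quotient is clearly above 1 in two independent experiments. Check the raw percentages too, since tiny baselines make ratios erratic and high ones limit them.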